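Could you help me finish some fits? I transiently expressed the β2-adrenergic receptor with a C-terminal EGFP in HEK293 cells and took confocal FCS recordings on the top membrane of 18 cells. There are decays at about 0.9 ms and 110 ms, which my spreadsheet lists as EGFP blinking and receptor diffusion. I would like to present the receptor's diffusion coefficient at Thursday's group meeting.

Your 0.9 ms decay may be receptor diffusing on intracellular membranes, because the focus reaches well below the surface. Listing it as blinking would then count that pool as surface receptor.

Fit the sum of slow 2D and fast 3D diffusion, multiplied by a photophysics term initialized at 5–10 µs and kept in the microsecond range. Before Thursday, double the pinhole diameter on a few cells. If the fast time lengthens, report fast intracellular diffusion. If it barely moves, keep blinking. Calculate surface D as w₀²/(4τslow), using the calibrated lateral radius w₀.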